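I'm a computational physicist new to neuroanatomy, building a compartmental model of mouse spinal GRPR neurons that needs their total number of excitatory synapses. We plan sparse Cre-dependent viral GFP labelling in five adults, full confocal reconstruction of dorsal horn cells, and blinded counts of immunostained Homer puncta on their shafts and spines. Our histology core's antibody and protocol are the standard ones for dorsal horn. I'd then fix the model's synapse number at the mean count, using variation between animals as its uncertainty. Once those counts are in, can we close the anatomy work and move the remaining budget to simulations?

The useful comparison is between the error your design measures and the error it cannot see. If animals differ by, say, 15 percent, five of them give a standard error near 7 percent. If staining reveals four synapses in five, the true number is 25 percent above your mean, and every animal shares that error. Those figures are illustrative, but they show that detection must exceed roughly 90 percent before you can neglect it.

Could the optics lose that many? At around one synapse per micron of dendrite or fewer, most puncta should be resolvable, even with poorer axial resolution. Sparse labelling helps assign them to the right cell, full reconstruction addresses missing branches, and blinding limits observer bias. I expect those errors to be modest.

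That leaves the assumption that every excitatory synapse has a visible Homer punctum. Homer is a good dorsal horn marker in the sense that its puncta are usually excitatory synapses, but your total needs the converse. Scaffold composition varies among synapses and cell types, and a synapse of half the diameter holds about a quarter as much protein at equal density. Small or Homer-poor synapses could therefore disappear while the staining looks excellent. GRPR cells are excitatory interneurons, and a protocol that works across the dorsal horn need not capture all their inputs. I think an undercount is likely, though I cannot tell you its size.

So I would not close the anatomy on those counts alone. Reserve tissue and money for one calibration on a subset of GFP dendrites, staining Homer alongside an independent postsynaptic marker, such as PSD-95 detected with a nanobody or antigen retrieval, and confirming Homer-negative sites by their apposition to VGLUT boutons. Start simulations with the Homer mean as a probable lower bound, and fix the synapse number once you have estimated the missed fraction.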